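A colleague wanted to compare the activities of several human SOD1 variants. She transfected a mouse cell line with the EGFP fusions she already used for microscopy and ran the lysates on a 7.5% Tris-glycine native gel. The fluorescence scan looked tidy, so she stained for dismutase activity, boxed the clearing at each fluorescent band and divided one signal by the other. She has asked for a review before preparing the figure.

An activity stain reveals the cells' own SOD1 along with the fusion, whereas a fluorescence scan reveals only the fusion. A tidy scan therefore says nothing about separation, and in this gel system mouse SOD1 lies too close to SOD1-EGFP for accurate densitometry. Her boxes can include host activity, which should flatter poorly active or weakly expressed variants most.

The essential revision is to repeat the experiment with SOD1-tdTomato, which resolves well enough to quantify. Her EGFP plasmids remain useful for microscopy and denaturing immunoblots. She should proceed as follows.

1. Transfect the wild-type and variant tdTomato fusions, adding inactive G85R and untransfected controls. For treatment comparisons, pool and replate each construct's cells after six hours. Wild type given 0.5 µM CuATSM provides a positive control.
2. At about 48 hours, lyse in cold 100 mM Tris, pH 7.5, containing 0.1% Triton X-100 and protease inhibitors, and clear the extracts.
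3. Run native samples on a 4.5% stacking and 7.5% resolving gel, both pH 8.8, at 4°C. Apply 60 V for 30 minutes and 125 V for 2.5 hours.
4. Scan fluorescence, stain that gel with NBT/riboflavin and align the images.
5. Confirm that neither negative control clears the fusion positions, changing gel percentage or run length if needed. This matters because support for the tag choice is qualitative and limited to one cell line and gel system. Use a dilution series to find a loading where both signals are linear.
6. Identify monomers, dimers and oligomers, since mutants can be mostly monomeric.
7. Divide background-subtracted fusion clearing by the corresponding fluorescence, using the same species throughout and omitting the host band. Normalize to wild type on that gel and give the dimer fraction separately.

Her figure should describe activity per soluble fusion. The value depends on copper loading and does not measure intrinsic catalysis.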